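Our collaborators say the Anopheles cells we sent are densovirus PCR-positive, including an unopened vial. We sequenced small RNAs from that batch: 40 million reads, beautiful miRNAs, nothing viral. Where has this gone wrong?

Most likely the cells do carry densovirus and the small RNA screen missed it. Persistently infected mosquito cells can yield essentially no densoviral small RNAs, because these reflect only what the silencing pathways process. Good miRNAs show that the library worked, but deeper sequencing won't recover RNAs that were never made. The unopened vial argues against infection in their lab, and these infections often cause no visible illness.

The deciding test is PCR on DNA from a vial of that batch that never left your freezer, using two separate viral targets, a host control and an extraction blank. Sequence any products. If yours is negative, have them repeat with fresh reagents and blanks, since PCR contamination is the next possibility. If only one target amplifies, consider an integrated fragment. DNase-resistant viral DNA accumulating in the supernatant would point to real infection.

Check the analysis while that runs. An RNA-virus-only database or a miRNA size filter could hide it, as could host subtraction if the reference contains virus-like sequence. Ask for their amplicon sequence, then map all trimmed 18 to 32 nucleotide reads directly to the closest full densovirus genome, allowing one or two mismatches. Reads across the genome support infection, but a confirmed positive PCR stands even if you find none.

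Meanwhile, quarantine the line, record its status as "undetermined" and tell other recipients. If it's confirmed, test your earliest stocks and neighbouring lines by PCR, replace or declare the infected ones, and add densovirus PCR to your release checks.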